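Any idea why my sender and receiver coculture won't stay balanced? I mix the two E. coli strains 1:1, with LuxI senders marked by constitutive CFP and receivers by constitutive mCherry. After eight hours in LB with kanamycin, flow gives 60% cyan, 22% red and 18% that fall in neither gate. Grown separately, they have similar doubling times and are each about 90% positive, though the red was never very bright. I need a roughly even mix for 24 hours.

Part of the imbalance is probably dim receivers missing your red gate. If all the unassigned events are receivers, you have 60:40 rather than nearly 3:1. The remainder is likely the cost of induction, since receivers only see AHL in coculture. Their output can both slow growth and pull mCherry down.

Grow receivers alone with and without saturating AHL, around 1 µM, and compare doubling time and red signal. Also plate the coculture and identify about 100 colonies by fluorescence or PCR. More receivers on plates than by flow means a detection problem, while colonies that stay dark suggest a broken or lost marker. Kanamycin only retains plasmids carrying that resistance.

For detection, use 561 nm excitation if available, exclude debris using a medium blank, and hold samples in PBS with chloramphenicol for an hour or two so mCherry can mature. If induction slows growth, weaken the output RBS or lower the copy number. If AHL dims the red and its promoter is J23101, J23102 or J23104, try another such as lambda PR, since LuxR with AHL can repress those three.

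For the 24-hour run, try sender to receiver ratios of 1:1, 1:2 and 1:4, sampling at 0, 8 and 24 hours. In batch LB, most drift happens before saturation, so adjusting the inoculum may be enough. With repeated dilution it compounds, and you would need to remix periodically or separate the strains with a permeable membrane insert.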